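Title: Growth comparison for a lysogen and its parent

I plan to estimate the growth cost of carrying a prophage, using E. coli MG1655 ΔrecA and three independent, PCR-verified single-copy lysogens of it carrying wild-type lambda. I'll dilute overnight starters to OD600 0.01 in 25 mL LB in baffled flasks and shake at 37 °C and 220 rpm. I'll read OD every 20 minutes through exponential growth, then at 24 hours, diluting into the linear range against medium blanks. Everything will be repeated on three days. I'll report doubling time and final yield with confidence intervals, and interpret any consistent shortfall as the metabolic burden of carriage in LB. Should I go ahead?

A lysogen can fall behind its parent because each cell grows more slowly or because some cells induce and burst, and optical density cannot distinguish the two. Ordinarily, occasional replication damage activates RecA, which promotes cleavage of the CI repressor and triggers lysis. Your cells lack RecA, so that route is closed. Repression can still fail spontaneously, but far too rarely to move a growth curve. Wild-type CI is also stable at 37 °C, so warming the diluted starters poses no induction risk.

Any rare phage released would meet immune lysogens, while the susceptible parent grows in its own flask. The recA deletion does leave a sizeable fraction of cells unable to divide, but both strains share that handicap. It lengthens the apparent doubling times without obviously biasing their comparison.

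Cells leaving an overnight starter need time to resume growth, and they later slow as LB's preferred nutrients run out, at an OD of roughly 0.3. Starting at 0.01 gives about five doublings before then, enough for your sampling to locate the exponential stretch. By 24 hours, OD reflects cell size and survival as well as growth, but it remains a reasonable measure of yield in this medium.

Three independent, verified single-copy lysogens guard against tandem prophages and chance host mutations. What remains is mainly the cost of roughly one percent more DNA and the few genes active during lysogeny. That may be too small to resolve, in which case your intervals will give a useful upper bound.

Go ahead as planned. I am fairly confident that hidden lysis poses little risk in this background, and that a consistent shortfall can reasonably be read as the burden of carriage in this host in LB.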